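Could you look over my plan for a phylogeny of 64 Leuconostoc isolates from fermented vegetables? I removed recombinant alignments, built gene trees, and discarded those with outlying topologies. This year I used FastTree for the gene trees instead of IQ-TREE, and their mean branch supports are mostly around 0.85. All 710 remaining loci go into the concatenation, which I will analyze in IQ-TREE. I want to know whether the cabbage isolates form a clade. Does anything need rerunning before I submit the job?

You can submit it as planned. Changing between these programs causes trouble when a locus must reach a certain mean support to enter the matrix. FastTree gives much higher values than IQ-TREE's SH-aLRT, so an inherited threshold can admit almost everything. You are concatenating every screened locus, and your outlier screen used topology. The support values decide nothing, and there is no threshold to recalibrate.

Join the 710 alignments, checking that isolate names match across files, and record the gene boundaries. Run IQ-TREE with model selection and your usual branch support analysis. Repeat the search from several random seeds and keep the tree with the highest likelihood. Root it with a suitable outgroup, then see whether one branch contains all the cabbage isolates and no others, and how well that branch is supported.

In your methods, say that FastTree supplied the trees for outlier screening and that all loci surviving the screens were used. Base your claim about the clade on the final analysis.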